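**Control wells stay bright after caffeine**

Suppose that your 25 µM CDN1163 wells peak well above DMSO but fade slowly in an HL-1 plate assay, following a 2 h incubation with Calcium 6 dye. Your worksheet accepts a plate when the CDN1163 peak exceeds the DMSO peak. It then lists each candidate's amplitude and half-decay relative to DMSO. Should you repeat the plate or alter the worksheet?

**Explanation.** A long tail is expected here. In this HL-1 protocol, CDN1163 increases the caffeine peak and also extends half-decay, which goes from a few seconds toward a minute as the dose rises. The tail alone is no reason to suspect the cells, the dye or the dispenser.

**When it matters.** Trouble arises when those wells define 100% activation, or are presented as an example of a pure increase in amplitude. Candidates are then judged against a response that has changed in duration as well as height.

**Whether it matters here.** Your worksheet asks only whether CDN1163 gives a higher peak than DMSO, and it is a valid positive control for that purpose. Every candidate's score comes from its own wells and the DMSO wells. The CDN1163 trace enters none of those calculations, so whatever produces its tail cannot move a score or a rank.

**Action.** There is no need to repeat the plate or retitrate the control. Accept the plate, divide each candidate's baseline-subtracted peak by the DMSO mean, and report the table as usual.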